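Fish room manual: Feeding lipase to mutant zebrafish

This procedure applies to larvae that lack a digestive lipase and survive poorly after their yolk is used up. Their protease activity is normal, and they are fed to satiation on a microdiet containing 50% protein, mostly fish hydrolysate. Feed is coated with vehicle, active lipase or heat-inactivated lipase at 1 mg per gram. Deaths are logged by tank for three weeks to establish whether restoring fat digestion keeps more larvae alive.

The food value of an enzyme dose depends on how much protein the animal can already obtain. Where dietary protein is locked away, a tiny accessible dose can raise survival even after heating, and an unrelated protein control is needed. These larvae have working proteases and feed that is half protein, so the standard design applies.

1. Prepare the three listed feeds with the same coating, so that handling is equal. An albumin feed is unnecessary because another milligram of protein relieves no shortage.

2. Test the coated feeds for lipase activity, because coating can damage the enzyme and heating can leave some intact.

3. Assume equal survival in the two controls when calculating numbers, since neither improves fat digestion. Power the experiment for the smallest useful rescue by active lipase.

4. Multiply that number by 1 + (m−1)ρ, for m larvae per tank and within-tank correlation ρ, because tankmates share conditions.

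5. Fit a Cox model that accounts for tanks. Attribute better survival with active lipase than with the controls to its catalytic action.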